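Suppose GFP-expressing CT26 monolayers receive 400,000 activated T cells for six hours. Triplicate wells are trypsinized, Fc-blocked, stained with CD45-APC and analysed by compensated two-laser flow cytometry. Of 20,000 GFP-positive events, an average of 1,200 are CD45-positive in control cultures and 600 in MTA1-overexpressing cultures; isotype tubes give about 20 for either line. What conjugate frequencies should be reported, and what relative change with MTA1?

I'll follow a bound T cell from the well to the plot. Unbound cells leave with the medium or fall outside the GFP gate, and killed tumour cells may detach or lose GFP. Trypsin and washing then break weaker contacts, so I'm counting associations that survive harvesting. Transferred T-cell membrane could also leave CD45 on a lone tumour cell. For recovery alone to explain the difference, it would have to differ twofold between identically handled lines, and nothing here suggests that. I'd keep doublets in the gate and check in the existing data that positives have whole-T-cell CD45 brightness, since fragments should be dimmer.

At the detector, could GFP masquerade as APC? They use different lasers, emit far apart and are compensated. The isotype tubes also contain the same GFP, yet give only 20 events in 20,000, or 0.1%, for either line. Crosstalk would need to be 30 to 60 times that entire background, so I can dismiss it.

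I would report conjugate frequencies of 5.9% for control and 2.9% for MTA1 after background subtraction, from raw values of 6.0% and 3.0% of recovered GFP-positive events. That is a ratio of 0.49, or about a 51% reduction with MTA1 in conjugates surviving the harvest.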